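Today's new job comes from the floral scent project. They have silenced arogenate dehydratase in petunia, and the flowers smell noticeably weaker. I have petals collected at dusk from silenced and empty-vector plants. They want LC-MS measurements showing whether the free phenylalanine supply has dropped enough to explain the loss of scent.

Blocking this enzyme could leave arogenate piled up, and a plain water partition would convert around half of it to phenylalanine, hiding the very drop I am seeking. So my phase separation needs cold pH 10 buffer (1% 2-amino-2-methyl-1-propanol), and my dried extracts need 1 mM NaOH in their 80% methanol. HILIC must resolve the compounds too, since arogenate mimics phenylalanine in the spectrometer. Only the peak at the standard's retention time counts. I don't know the bias in petals, so I'll compare an aliquot prepared with water and no NaOH, watching for more phenylalanine and less arogenate.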